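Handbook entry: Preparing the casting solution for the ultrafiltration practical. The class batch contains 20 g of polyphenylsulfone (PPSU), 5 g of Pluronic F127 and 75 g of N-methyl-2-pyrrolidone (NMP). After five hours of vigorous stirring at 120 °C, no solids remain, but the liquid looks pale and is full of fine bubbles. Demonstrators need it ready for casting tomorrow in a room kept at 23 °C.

At 20 wt.% PPSU, solutions with 10–15 wt.% F127 stay two-phase when warmed, and need chilling to about −16 °C and returning to room temperature. This batch contains 5 wt.%, well below the room-temperature limit of about 10 wt.%, so prepare it as usual.

1. Degas the closed flask at 60 °C for about 12 hours, because bubbles escape faster from warm liquid.
2. Cool it to room temperature, where it is single-phase. Chilling would only gel it.
3. Confirm that it is clear, since bubbles leave pinholes, and cast.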